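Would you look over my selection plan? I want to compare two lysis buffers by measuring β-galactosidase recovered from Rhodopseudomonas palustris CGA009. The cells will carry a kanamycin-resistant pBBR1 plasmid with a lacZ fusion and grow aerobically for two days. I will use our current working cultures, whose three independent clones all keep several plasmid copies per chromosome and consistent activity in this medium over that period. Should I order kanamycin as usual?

Yes, order it. The concern in aerobic CGA009 is that kanamycin can allow growth with under one plasmid per chromosome, as happens with pBBR1-lacZ and RSF1010-mRFP. That normally makes gentamicin the default. Your independent clones, however, keep several copies and consistent activity with the exact construct, conditions and duration you will use. This establishes maintenance directly, whatever causes the failure elsewhere, so rebuilding is unnecessary. Grow them with your usual kanamycin dose, divide each harvest equally between the two buffers, and compare the activity recovered.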